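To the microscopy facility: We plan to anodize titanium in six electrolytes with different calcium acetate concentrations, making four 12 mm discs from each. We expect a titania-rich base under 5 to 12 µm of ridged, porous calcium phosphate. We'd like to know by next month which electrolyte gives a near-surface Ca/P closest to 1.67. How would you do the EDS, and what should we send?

Thank you for describing the structure, because the ridges affect our choice. X-ray analysis corrects for absorption by assuming an even surface with the same material below it. Where that assumption fails, differences in texture can pass for differences in chemistry.

Your electrolytes may well produce different textures. Ridges might absorb extra phosphorus X-rays, and calcium-rich deposits might contribute, although the cause isn't established. Examined intact, your best coating could appear too rich in calcium and be discarded.

The face-on excess can reach about 0.5 and varies too much for one correction factor, so we propose ranking on polished cross-sections. Their support is limited, but they agree better with diffraction. Please send all the discs whole, so that we can first record thin-film diffraction and face-on spectra. We'll then cut three per recipe, mount them in conductive resin, and finish with diamond and colloidal silica. Each gets a line scan at 12 kV and 5,000–10,000×, averaged over the outermost 2 µm of solid coating. You'll receive each recipe's mean Ca/P and spread, together with its face-on value and phases.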